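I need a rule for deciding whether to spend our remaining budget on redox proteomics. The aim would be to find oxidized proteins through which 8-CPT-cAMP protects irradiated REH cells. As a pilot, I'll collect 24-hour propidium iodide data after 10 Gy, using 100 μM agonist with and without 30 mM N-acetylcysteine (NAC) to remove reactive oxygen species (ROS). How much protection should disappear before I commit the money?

No amount would justify it with that pilot. Expect NAC plus 8-CPT-cAMP to kill a third or more of your REH cells, possibly most, with no irradiation. You could fund an entire project on toxicity that merely resembles lost protection.

Use 100 μM ascorbate, which eliminates this killing. Pretreat 4 × 10⁵ cells/mL for an hour, add the agonist, and irradiate 45 minutes later. Include vehicle, each compound and the combination, all with unirradiated counterparts, and assess toxicity from the unirradiated combination.

Ascorbate's effect on this treatment's ROS is not established, so read CellROX Green two hours after irradiation, with 25–50 μM hydrogen peroxide for 30 minutes as a positive control.

Compute killing as 1 − (irradiated viability / matched unirradiated viability), then the fraction of that killing the agonist prevents, separately with and without ascorbate.

If ROS stays unchanged, hold the money and try another compatible scavenger. If ROS falls but protection remains, spend it elsewhere. If both fall, confirm with a second compatible scavenger and then book the proteomics.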